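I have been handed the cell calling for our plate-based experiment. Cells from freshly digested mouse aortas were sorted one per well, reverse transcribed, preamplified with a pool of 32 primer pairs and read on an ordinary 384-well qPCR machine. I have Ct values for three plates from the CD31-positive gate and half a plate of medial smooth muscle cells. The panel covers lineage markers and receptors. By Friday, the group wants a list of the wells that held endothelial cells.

After preamplification, every aortic endothelial cell may show a little Myh11, so demanding a negative could empty my list. I need levels. I'll plot Myh11 Ct for the Cdh5-positive wells beside the smooth muscle wells. If my candidates are broadly weak, I'll cut midway between the two medians, provided that lands in a clear gap. Wells with later Ct or no signal stay, and overlapping wells get flagged. Then I want separate evidence: Gpr116 and Eltd1 present, with Lgr6 and Mrgprf low or absent. If both pairs are strong, I'll suspect a doublet.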